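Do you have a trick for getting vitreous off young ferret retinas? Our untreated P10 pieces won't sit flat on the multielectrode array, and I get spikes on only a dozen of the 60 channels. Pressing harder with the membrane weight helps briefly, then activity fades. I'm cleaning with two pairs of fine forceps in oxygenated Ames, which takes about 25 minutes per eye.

Try a brief enzyme digestion, since residual vitreous is probably holding the ganglion cells off the electrodes. I'd start with hyaluronidase at about 500 U/mL plus collagenase at about 100 U/mL in oxygenated Ames for 5 to 10 minutes at room temperature, then rinse three times. Compare against an undigested piece from the same eye, and drop the collagenase if the tissue gets fragile.

Leave the retina in the eyecup while you peel, grasping the vitreous near the disc and drawing it outward as one sheet. Trimming off the far periphery frees its firmest attachment. Clean only what you'll record from, aiming for under ten minutes.

Cut pieces about 2 to 3 mm across, lay them ganglion side down, and wick away the fluid for a few seconds to seat them. Go back to the light weight, because the fading under pressure suggests compression or hypoxia. If they still curl, add relief cuts and coat the array with poly-L-lysine. A perforated array with gentle suction is the fallback.

Perfuse at 3 to 4 mL/min at 33 to 35°C and allow 45 minutes to settle. Then count active channels over at least ten minutes, since P10 cells fire in waves with long silences between them.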